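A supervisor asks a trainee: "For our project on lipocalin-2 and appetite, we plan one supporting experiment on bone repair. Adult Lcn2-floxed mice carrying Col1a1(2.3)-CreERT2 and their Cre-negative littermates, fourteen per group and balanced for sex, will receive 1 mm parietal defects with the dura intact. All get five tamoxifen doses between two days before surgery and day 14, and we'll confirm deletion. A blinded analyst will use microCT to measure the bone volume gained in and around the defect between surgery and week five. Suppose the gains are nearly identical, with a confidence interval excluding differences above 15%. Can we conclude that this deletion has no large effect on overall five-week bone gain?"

First we size the signal. A 1 mm hole in bone about 0.2 mm thick removes roughly 0.16 cubic millimeters. With typical 10 micron voxels, it is a hundred voxels across, so microCT can resolve the repair well. Measurement noise and variation among mice are already reflected in the interval we've been given.

Next we ask whether the cells making that bone carry the deletion. Repair recruits new osteoblasts from progenitors over the first week or two, and these would escape a pulse given well before surgery. Our doses run through day 14, however, and active metabolites persist for days, so exposure spans the main recruitment period. Some late cells may escape, but we are confirming deletion, and our claim concerns this induced deletion. Likewise, lipocalin-2 from neutrophils or the circulation would matter only if we claimed the protein was dispensable altogether.

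Tamoxifen itself affects bone, but both groups receive it. To hide a large effect it would have to dominate local bone gain, which is unlikely for five doses in slowly remodeling adult skull beside an active injury. Any appetite change caused by deletion is part of its overall effect.

Could both groups simply have finished healing? A defect this small can fill substantially in five weeks, so an early lead or delay could have disappeared. That would undermine a claim about healing speed, but we are asking how much bone has been gained by week five. Measuring around the hole also captures extra bone laid down on the neighboring surfaces.

So yes, with differences above 15% excluded, there is little risk that we have missed a large effect of this deletion on overall five-week bone gain in this model. We can run the experiment as planned and state the conclusion in those terms.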